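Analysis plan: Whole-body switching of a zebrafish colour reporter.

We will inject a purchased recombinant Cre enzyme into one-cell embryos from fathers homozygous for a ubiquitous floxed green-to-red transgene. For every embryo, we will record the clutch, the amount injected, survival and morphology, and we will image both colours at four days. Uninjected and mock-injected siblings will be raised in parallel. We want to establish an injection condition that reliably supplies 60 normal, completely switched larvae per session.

Conversion by TAT-Cre protein falls steeply below about 1 ng per embryo. Half that amount yields mainly mosaics, and the 50–100 pg familiar from mRNA injections yields nothing visible, probably because protein is not renewed by translation. A picogram series would therefore miss the working range.

Our reference condition will be 1 ng, delivered into the cell as 1 nL of 1 µg/µL, freshly diluted on ice in ultrapure water. Because that value rests on one lot and one reporter, we will also test 0.5, 2 and 5 ng. We will omit 10 ng, where about half the embryos are lost, and judge toxicity at lower doses against the sibling controls.

A larva will count as fully converted only if red is even and green is absent. The primary outcome will be yield, defined as the healthy fraction multiplied by the fully converted fraction among healthy larvae. We will select the dose with the highest yield. Carriers required will equal 60 divided by yield. Anticipating about two thirds, we will budget 120 per session to leave a margin.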